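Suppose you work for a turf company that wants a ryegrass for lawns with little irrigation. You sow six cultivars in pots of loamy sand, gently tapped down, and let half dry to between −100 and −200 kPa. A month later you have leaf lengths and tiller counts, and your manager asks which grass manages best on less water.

A quick answer would credit the winner with coping with thirst, when it may just cope with hard ground. You see, as water leaves the pores, suction pulls the grains together. Gently packed loamy sand can start near 0.3 MPa of penetration resistance and finish near 1. Wheat at only 0.75 makes shorter leaves and as few as half its usual tillers, with all the water it wants. Its impeded roots probably signal the shoot to slow down.

Does ryegrass do likewise? The case rests on indirect evidence from young wheat, so you must check. Probe wet and dry pots with a fine penetrometer. Look for thicker roots in the dry ones, at equal nitrate supply. Above all, apply hardness without drying. Grow the six cultivars in sand fed with nutrient solution from below, weighting the surface to reach 0.75 MPa and leaving controls near 0.2. Divide stressed leaf length by control leaf length in each system. If the order repeats, impedance is a likely explanation. Until then, tell your manager only which grass tolerates drying soil.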